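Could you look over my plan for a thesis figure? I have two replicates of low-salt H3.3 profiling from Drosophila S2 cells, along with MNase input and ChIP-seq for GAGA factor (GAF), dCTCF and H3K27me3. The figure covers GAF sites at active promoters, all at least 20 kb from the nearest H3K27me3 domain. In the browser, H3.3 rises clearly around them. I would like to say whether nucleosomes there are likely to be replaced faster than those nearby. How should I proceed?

You can use the usual reading of H3.3 as a marker of replacement for these sites.

That reading becomes unsafe at the edges of H3K27me3 domains. At dCTCF-bound edges in fly cells, low-salt H3.3 peaks where metabolic labeling of new histones indicates slower exchange than in neighboring chromatin. Your sites are at least 20 kb from any such edge, and they are bound by GAF, a class in which H3.3 and measured turnover rise together. You do not need a labeling experiment for this figure.

1. Center a window on each GAF summit, extending 4 kb in both directions. Orient the windows by the direction of transcription, and count closely spaced summits only once.

2. Scale the H3.3 and input libraries for sequencing depth. In 200 bp bins, calculate log2(H3.3/input), leaving out bins with too little input coverage.

3. Average across sites for each replicate separately. Plot nucleosome density underneath, since the binding site itself is often depleted of nucleosomes.

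4. For each site, subtract the mean signal 2–4 kb away from the mean within 1 kb of the summit. Report the average difference, with a confidence interval obtained by resampling sites.

5. Draw a heat map to make sure that a few very strong promoters do not produce the whole peak, and check that both replicates have the same shape.

If the enrichment holds, write that H3.3 is elevated around these GAF sites, consistent with faster nucleosome replacement than in their flanks. State in the legend that H3.3 was the quantity measured. Keep the claim to the group average, and do not convert peak height to a rate, because a steady-state profile has no time scale.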